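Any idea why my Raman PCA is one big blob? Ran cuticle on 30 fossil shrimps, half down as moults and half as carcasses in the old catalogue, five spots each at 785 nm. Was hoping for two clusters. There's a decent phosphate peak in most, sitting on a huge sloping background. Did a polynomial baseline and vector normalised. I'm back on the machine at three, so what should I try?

My best bet is that the cuticle really is much the same in both groups. Moults and carcasses start with similar material and go through the same burial chemistry, so both can end up as similar apatite. The more useful difference is inside the body, where a carcass may retain phosphatised muscle or gut.

Before three, average the five spots per specimen, crop to about 900 to 1150 cm⁻¹, fit a local baseline and rerun the PCA. Then look at the loadings. Broad humps mean that leftover fluorescence is dominating, which is my second suspect, especially as normalising magnifies noise in weak spectra. A strong 1086 cm⁻¹ contribution suggests varying amounts of calcite matrix. Be wary of bands at roughly 1100 to 1800 cm⁻¹, since rare earth luminescence in apatite can mimic Raman peaks at 785 nm.

The third possibility is unreliable catalogue labels, especially if carcasses were identified by laminated endocuticle, which thin-shelled moults can also retain. Pick three or four convincing carcasses with visible muscle or gut, and as many likely moults that lack muscle and carapace but are otherwise articulated. Absent muscle counts only if those beds routinely preserve it. A UV torch helps find soft tissue and old glue, though cuticle glows too.

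Spend the session on those. Run a line of about ten points across each abdomen, from matrix through cuticle to the interior. Start at a few milliwatts with ten accumulations of five seconds, checking for saturation and burning. Try 30 to 60 seconds of bleaching first, and keep it if the background drops. Compare the phosphate band near 960 cm⁻¹ with calcite, along with its position and width.

If the carcasses have phosphate-rich interiors and the moults do not, extend that to all thirty. If they still overlap, sort by anatomy and UV photographs, with SEM on doubtful specimens to look for muscle fibres.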